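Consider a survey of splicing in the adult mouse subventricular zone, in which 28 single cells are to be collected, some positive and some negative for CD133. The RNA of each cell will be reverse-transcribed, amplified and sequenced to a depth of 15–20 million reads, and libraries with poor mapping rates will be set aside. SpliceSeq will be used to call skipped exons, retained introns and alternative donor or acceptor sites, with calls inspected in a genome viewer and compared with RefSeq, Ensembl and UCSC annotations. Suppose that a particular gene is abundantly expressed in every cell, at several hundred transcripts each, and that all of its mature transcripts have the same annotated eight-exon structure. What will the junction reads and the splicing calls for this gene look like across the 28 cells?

The natural expectation is that every retained library will show the same seven junctions, joining exon 1 to 2, 2 to 3, and so on through exon 8. With several hundred starting transcripts, even a rough capture efficiency of 10 to 20% leaves dozens of molecules per cell, so dropout is unlikely and this depth should give strong junction support. Counts will vary among cells and may decline towards the 5′ end if reverse transcription is primed with oligo(dT).

Amplification could in principle disturb this picture, because template switching and PCR chimeras can join sequences that were never adjacent. To pass as an isoform, however, such a product would need to map convincingly as a splice junction and make up an appreciable share of the reads. These joins are uncommon and usually fall at short repeats or scattered positions without proper splice sites. An early error can dominate when only one or two molecules are captured, but here it competes with dozens of correct templates. Any stray junctions should therefore be weakly supported and easy to recognise in the viewer, as should a few intronic reads from unspliced precursor RNA.

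The expectation holds. Both CD133-positive and CD133-negative cells will show one eight-exon isoform matching the annotation, with internal exon inclusion at or near 100% and no well-supported skipped exons, retained introns, or alternative donor or acceptor sites.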